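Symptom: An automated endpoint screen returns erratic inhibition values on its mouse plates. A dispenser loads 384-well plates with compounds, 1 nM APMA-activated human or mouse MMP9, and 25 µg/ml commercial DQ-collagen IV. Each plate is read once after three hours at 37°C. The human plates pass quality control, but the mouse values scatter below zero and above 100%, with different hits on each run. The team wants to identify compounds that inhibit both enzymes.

Percent inhibition has meaning only when the uninhibited enzyme produces a signal clearly above the blank. It equals 100 × [1 − (inhibited − blank) / (uninhibited − blank)], so without cleavage the software divides by noise. That is likely here because the collagen is human. Human MMP9 digests it at 1 nM, whereas active mouse MMP9 reportedly leaves it at background.

1. Inspect the raw controls. Expect uninhibited human wells above the no-enzyme wells and uninhibited mouse wells level with them. If so, discard the mouse percentages.
2. Test 1 nM mouse enzyme on 25 µg/ml DQ-gelatin for 30 minutes. This check matters because published support for the collagen failure is slight. Gelatin cleavage, together with good human plates from the same collagen lot, isolates the fault to the pairing. No cleavage suggests an activation or quality problem.
3. Rescreen both species on gelatin, starting at 0.25 nM human and 1 nM mouse enzyme. First use a time course and enzyme dilutions to confirm that the endpoint falls in the linear range and well above the blank.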